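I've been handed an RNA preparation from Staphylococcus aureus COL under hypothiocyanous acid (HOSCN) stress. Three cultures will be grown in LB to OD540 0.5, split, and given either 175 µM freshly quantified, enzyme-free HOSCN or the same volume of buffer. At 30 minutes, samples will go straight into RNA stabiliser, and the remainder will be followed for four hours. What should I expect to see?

Bacterial transcripts can turn over during handling, but immediate stabilisation covers that.

I do notice that a modest amount of a reactive chemical is going into a complex mixture. Whether it works there depends on the medium's effects on both chemical and cells, which I couldn't deduce from a recipe. With HOSCN, the seemingly safer choice, low-thiol RPMI with iron and glutamine, leaves COL growing almost normally even at 250 µM, and no one has established why. In that medium I'd be harvesting cells that had never stalled.

These cultures are in LB, though, and with this strain at this density, 135–250 µM is known to give a recoverable delay of 60–120 minutes. My dose lies inside that range. I expect a pause of between one and two hours, then normal growth, with the HOSCN reductase gene merA up roughly 30-fold by Northern blot. I'll go ahead in LB at 175 µM and harvest at 30 minutes.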